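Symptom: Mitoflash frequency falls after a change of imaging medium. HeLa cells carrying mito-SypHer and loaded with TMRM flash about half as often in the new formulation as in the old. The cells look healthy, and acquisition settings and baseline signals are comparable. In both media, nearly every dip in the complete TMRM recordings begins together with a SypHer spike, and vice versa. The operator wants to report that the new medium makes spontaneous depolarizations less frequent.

Diagnosis: The straightforward reading is justified. Flash counts understate depolarizations when voltage drops stop producing a matrix pH rise, as can happen with OPA1 loss or apoptotic stress. The sign is a supply of TMRM dips with no SypHer partner, and it calls for analysing dip frequency and the fraction that flash separately. Here, nearly all dips have partners in both media. There is no hidden pool of events large enough to explain the decrease.

Action: Keep the existing counts. Divide flashes by minutes observed for each cell, including cells with none, and compare the media over at least three independent experiments. Report the decrease as a lower frequency of spontaneous events, and mention the agreement between channels. There is no need to repeat the imaging or recalibrate the probe.

Limits: The result points to event initiation but does not identify the responsible ingredient. Laboratories have had mixed results on how closely these signals track each other, so check the pairing again when you change cell line or treatment.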